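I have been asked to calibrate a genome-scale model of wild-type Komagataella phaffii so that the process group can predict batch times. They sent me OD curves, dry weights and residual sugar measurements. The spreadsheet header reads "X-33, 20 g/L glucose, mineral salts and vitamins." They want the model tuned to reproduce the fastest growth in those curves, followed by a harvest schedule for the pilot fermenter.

The header pairs X-33 with a medium that has no histidine. Despite its wild-type billing, that strain makes a poorly functioning His4, the C557G form. If I tune to these curves, I may disguise slow histidine synthesis as low glucose uptake or high maintenance demand, and every predicted harvest time will inherit the error.

I first need to settle which strain they mean. A wild-type model needs data from Y-11430 (CBS7435), since GS115 left X-33 with more than 70 other mutations.

If the fermenter will run X-33, I need new curves with histidine in the preculture as well as the batch. Their 20 g/L glucose should give about 10 g/L dry cells. At roughly 10–15 mg per gram, demand is 100–150 mg/L, so the customary 40 mg/L would run out.

I will request replicates at 0, 150 and 300 mg/L, read hourly, and fit ln(OD) over the exponential phase. If the two supplemented slopes agree, I will use that rate, and otherwise I will raise the dose. The model will allow histidine uptake capped at measured consumption, and my schedule will specify the supplement.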